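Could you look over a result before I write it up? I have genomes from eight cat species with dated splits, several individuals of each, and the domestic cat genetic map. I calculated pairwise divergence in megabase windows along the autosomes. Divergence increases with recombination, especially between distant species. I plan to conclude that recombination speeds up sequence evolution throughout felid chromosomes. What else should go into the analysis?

Test the word "throughout" first, because the interiors may show the opposite relationship. Highly recombining tips that diverge only slightly faster can make an entire chromosome's trend positive.

1. Confirm that gene order and broad recombination patterns are conserved. Plot divergence by position, and proceed if the tips curl upward with deeper splits.
2. For each pair, compute the divergence–recombination covariance with and without the outer quarter at each end. Try other cutoffs near the curl.
3. Regress both on split time. Each slope estimates twice the covariance of substitution rate with recombination. Avoid correlations, whose denominators grow with time.
4. Bootstrap the same genomic blocks across pairs, because they share branches.
5. Check exon density and GC content as explanations. Ancestral population size is an unlikely cause if the change dwarfs the diversity–recombination covariances in your living cats.

If the interior covariance is negative and keeps falling, higher recombination accompanies slower substitution there. That suggests purifying selection without excluding mutation rate differences. Present both trends. Findings differ among labs, so check every autosome separately.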